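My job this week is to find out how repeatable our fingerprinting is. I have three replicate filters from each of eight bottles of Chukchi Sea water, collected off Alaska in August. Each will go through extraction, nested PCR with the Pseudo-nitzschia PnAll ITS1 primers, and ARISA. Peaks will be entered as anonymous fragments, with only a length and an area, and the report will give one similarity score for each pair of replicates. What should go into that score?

My first thought is the 190 bp peak. In nested PCR on Alaskan seawater and sea ice, these primers commonly amplify another diatom, Fragilariopsis oceanica, at that length. Counting it as Pseudo-nitzschia adds a false species and shrinks every true species' proportion. If I were reporting the richness or composition of the genus, I would classify the peaks first and compare the all-peak results with those from confirmed sizes alone.

But my fragments are anonymous, and I am making no taxonomic claim. I am asking whether two filters from one bottle give the same trace. A 190 bp fragment that appears in one replicate and vanishes from the next is evidence about repeatability, whichever organism it came from. Removing it could hide the very disagreement I was asked to measure.

So I will align fragments at 1 bp resolution and divide each area by the total for its trace. For each pair, I will sum the smaller of the two shares at every length, which gives Bray-Curtis similarity. Every peak stays in.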